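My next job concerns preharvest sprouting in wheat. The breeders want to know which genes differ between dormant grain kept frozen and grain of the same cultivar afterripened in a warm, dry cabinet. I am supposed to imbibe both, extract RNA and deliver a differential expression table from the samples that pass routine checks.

A rushed table could omit most afterripened samples, or conceal that their RNA was more broken. In one red rice, warm-afterripened seeds germinate fully but, once imbibed, run about two RNA Integrity Number (RIN) units below dormant seeds. For wheat, I need to check.

I'll pilot both lots and challenge any gap with a second extraction for starchy grain, switching to it if it works. If afterripened scores stay at 6–7, I'll sequence both groups identically and declare RIN confounded with dormancy status. First, I'll ask the core to accept values around 6.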